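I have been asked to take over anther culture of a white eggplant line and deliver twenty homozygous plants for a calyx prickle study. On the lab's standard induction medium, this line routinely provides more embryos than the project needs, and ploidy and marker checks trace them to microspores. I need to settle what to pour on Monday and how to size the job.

Would I gain anything from different plates? I would test the low-sucrose zeatin riboside recipe if well-staged anthers gave me nothing except callus, because it gets embryos from some eggplant × Solanum elaeagnifolium backcrosses that behave that way. But this line is embryogenic already, with ample output and confirmed origin, so that reason does not apply. I can get the anther number by dividing twenty by the lab's yield of doubled haploids per anther, then adding some spares. On Monday I will pour the usual 2,4-D/kinetin medium.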